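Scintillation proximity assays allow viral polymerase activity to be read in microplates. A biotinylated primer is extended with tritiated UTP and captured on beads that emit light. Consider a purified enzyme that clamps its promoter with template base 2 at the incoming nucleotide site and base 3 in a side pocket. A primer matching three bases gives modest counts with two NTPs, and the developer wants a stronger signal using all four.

Shorten the primer so that it ends opposite base 2. Although extra pairing looks stabilizing, the protein controls access. An overreaching primer can work weakly, then fail once the NTP matching base 2 is supplied, probably through competition, even without detectable unprimed synthesis. Evidence comes from one enzyme, so compare both overlaps in wells lacking that NTP, wells with it added, and wells with all four. Keep the labeled UTP constant and subtract no-enzyme counts. Accept only a primer whose signal survives the complete mix.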